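A microscopist would naturally assume that a well-washed cell has recovered from being stained. Yet labelling mitochondria with MitoTracker Green can lower the activity of their enzyme succinate dehydrogenase despite thorough washing, possibly because the dye attaches to protein thiols. The rates can look beautifully consistent and still be too low.

When a probe touches working machinery, even your reference sample has been treated. Take that thought into the heart lab.

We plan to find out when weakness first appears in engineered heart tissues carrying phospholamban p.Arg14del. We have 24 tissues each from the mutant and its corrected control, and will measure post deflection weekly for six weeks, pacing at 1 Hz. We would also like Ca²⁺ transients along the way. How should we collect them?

To see Ca²⁺, you must add something that binds it, and whatever engages a process can shift it. The convenient choice would be to express GCaMP6f everywhere. That sensor would be our stain, and force our enzyme activity.

But the mitochondria can't tell you the direction. Sustained GCaMP6f slightly weakens healthy tissue, yet can strengthen this mutant, probably by easing Ca²⁺-driven damage. More than half the deficit can disappear. You might date the onset too late because you had been treating the disease all along.

The microscopist can switch labels. Since all our indicators bind Ca²⁺, we need tissues with none. Leave eight per line untransduced, and date the weakness from those. Give eight an empty vector and eight the sensor at the same dose, and compare their forces weekly in both genotypes. Collect transients from the sensor arm, regard them as potentially rescued, and check them against sensor-free cells loaded briefly with Fura-2.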